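Exon array analysts naturally assume that subtracting a gene's change from an exon's leaves only splicing. But the IterPLIER algorithm yields larger gene changes than PLIER yields for exons, probably by favouring bright probes. Pairing them overcorrects and creates apparent splicing.

Antibody testers likewise trust a control virus to ignore serum. Limited evidence shows that ferret serum can suppress one bearing the VSV-G coat, and nobody knows why. Normalising to it then understates neutralisation. The mechanisms differ, but each yardstick responds in a way that the calculation doesn't allow for.

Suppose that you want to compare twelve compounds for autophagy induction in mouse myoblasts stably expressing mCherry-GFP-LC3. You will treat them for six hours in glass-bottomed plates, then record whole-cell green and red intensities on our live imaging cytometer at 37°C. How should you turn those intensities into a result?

The tempting yardstick is mCherry, which, like the gene estimate and control virus, has its own response. Lysosomes degrade it after quenching GFP. In flow cytometry, the two losses can nearly match at six hours, so their ratio hides real flux. Experience varies between labs, and for imaged myoblasts this remains a suspicion, but it could cost you good inducers. Unlike the virus, this reference is worth keeping, because its decline is informative.

1. Check whether red falls during a starvation time course.
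2. Treat and image cells expressing mCherry-GFP without LC3 identically.
3. For each line and colour, calculate F = treated intensity / same-plate vehicle intensity.
4. Calculate R = F(reporter) / F(control).
5. Report autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry).
6. Retest hits with bafilomycin A1, which should largely block both losses.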